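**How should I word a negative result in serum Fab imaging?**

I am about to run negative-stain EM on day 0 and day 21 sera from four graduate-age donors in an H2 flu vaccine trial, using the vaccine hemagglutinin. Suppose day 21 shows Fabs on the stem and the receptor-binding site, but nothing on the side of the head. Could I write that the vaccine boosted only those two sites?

**Best answer**

No, because "only" claims more than that map supports. Your two sites would be real, but post-vaccination Fabs can show up at a new position on H1 hemagglutinin and be missed at that position on the vaccine's H2. The basis is slim, one site in one vaccinee, yet you should map on H1 too, as your donors have almost certainly encountered it.

Make four complexes per donor, with each day on each protein. Try 500 μg of papain-digested IgG per 10 μg of hemagglutinin for 16–20 hours at room temperature. After size exclusion, put about 20 μg/mL on grids, stain with 2% uranyl formate, and sort 100,000–400,000 particles in 2D and 3D. Compare days within each protein, and keep going if donor one shows nothing extra.

Should the side of the head become occupied only on H1, test both sera by quantitative competition on H1 and claim boosting if it rises. For your H2 maps, write: "Fabs were detected at two sites, and binding at the side of the head was undetected."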